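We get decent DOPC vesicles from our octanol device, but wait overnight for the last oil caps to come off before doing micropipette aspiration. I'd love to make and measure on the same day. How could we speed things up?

I'd make the octanol pocket smaller at formation, then select the vesicles that have already shed it. Small pockets can detach within minutes, and aspiration only needs a few dozen good vesicles, so the same day is realistic.

Try these in order:

1. Turn down the lipid and octanol flow in small steps until production is only just stable. Then adjust the outer flow a little each way, since faster flow doesn't always help detachment, keeping the vesicles around 20 µm or larger for easy aspiration.
2. Check the solutions against the usual recipe, with 50 mg/mL poloxamer 188 outside and 15% glycerol in both aqueous phases. Dewetting depends on the interfacial tensions, so low surfactant or old lipid can stall it.
3. Make the outside slightly hypertonic, starting with 5 to 10% extra osmolarity from glucose. Spare membrane area helps the cap bud off, and you want slightly floppy vesicles for aspiration anyway.
4. Separate by density. With about 200 mM sucrose inside and glucose outside, clean vesicles sink, while free oil and heavily capped vesicles rise. Stand the tube for 30 to 60 minutes and sample near the bottom with a cut tip.
5. Dilute at least tenfold into fresh, osmotically matched solution without poloxamer, let them settle, and repeat. Octanol dissolves in water to roughly 0.5 mg/mL, so fresh solution helps remove small remnants.

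On the first run, count the capped fraction at 0, 1, 2 and 4 hours, using a lipid dye and focusing through each vesicle. If caps persist, try five minutes at about 100 g, checking a small aliquot for losses first.

If you deliberately use low poloxamer without glycerol or salt, try more lipid, slow flow (about 1 mm/s) through a channel slightly shallower than the droplets, or one minute at 2,000 g. These may not help in every setup or with pure DOPC, so compare cap counts and survival with your usual prep.

A vesicle without a visible cap can still hold octanol and poloxamer, which can alter its mechanics. Before switching, compare same-day and overnight vesicles from one batch. DOPC should give a stretching modulus of roughly 230 to 265 mN/m, depending on the undulation correction. If the fresh ones are softer or rupture earlier, wash again.

If you don't need controlled encapsulation or uniform size, electroformation gives oil-free DOPC vesicles in two to three hours, and makes a useful control either way.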